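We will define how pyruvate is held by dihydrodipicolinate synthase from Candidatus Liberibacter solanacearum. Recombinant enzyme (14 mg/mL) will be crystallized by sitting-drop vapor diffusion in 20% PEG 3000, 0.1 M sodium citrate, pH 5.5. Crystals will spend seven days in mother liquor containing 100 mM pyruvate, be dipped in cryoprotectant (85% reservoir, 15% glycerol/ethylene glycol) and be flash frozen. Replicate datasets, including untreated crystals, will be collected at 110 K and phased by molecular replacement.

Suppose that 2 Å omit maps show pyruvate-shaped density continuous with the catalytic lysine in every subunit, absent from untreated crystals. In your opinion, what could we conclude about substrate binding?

Density continuous with the catalytic lysine, and missing from untreated crystals, indicates that pyruvate is covalently bound, as expected for the Schiff base this enzyme family forms.

That reading could weaken if soaking filled few sites, or if pyruvate escaped into the cryoprotectant, leaving an average of bound and empty enzyme. However, 100 mM is roughly a hundred times or more the usual Michaelis constant for pyruvate in these enzymes, and seven days is ample for diffusion through a crystal. A dip lasting seconds gives a covalent adduct little time to hydrolyse and leave. Any loss would also weaken the density, and could not create a pyruvate-shaped extension of the lysine. Clear omit density in every subunit shows that plenty remained, and somewhat incomplete occupancy would not change the assignment.

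The straightforward interpretation holds. Pyruvate binds in every active site through a covalent link to the catalytic lysine, consistent with the Schiff-base intermediate, and the 2 Å maps can define its orientation and the residues that hold its carboxylate.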